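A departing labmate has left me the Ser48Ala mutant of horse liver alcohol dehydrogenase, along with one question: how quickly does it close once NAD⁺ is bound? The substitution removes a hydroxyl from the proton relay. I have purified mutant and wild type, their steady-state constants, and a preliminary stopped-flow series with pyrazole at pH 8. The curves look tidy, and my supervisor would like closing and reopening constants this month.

Tidy curves do not tell me which step I am timing. The pathway is E + A ⇌ EA ⇌ FA ⇌ FAL ⇌ FAX + H⁺, with A for NAD⁺, F for closed enzyme and L for trap. The final step is first-order, so saturating pyrazole leaves it untouched, and losing the hydroxyl could make it the slowest. My best test is that closure must have the same constants whatever binds afterward.

1. Above all, I need contrasting traps. Pyrazole deprotonates and forms an adduct, trifluoroethanol only deprotonates, and caprate does neither. The fastest will supply my estimate.
2. I will watch closure through tryptophan quenching, exciting at 295 nm and collecting at 320–340 nm.
3. Enzyme goes in one syringe, and NAD⁺ with trap in the other. I will vary both ligands, beginning around 2 µM sites, 0.05–1 mM NAD⁺ and 4–30 mM trifluoroethanol. Wild type gets matching runs.
4. I will fit k_obs = k_lim[A][L]/(K_ia·K_L + K_A[L] + K_L[A] + [A][L]). An undetermined K_ia term can go, and a hyperbola suffices if trap concentration makes no difference.
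5. For each trap, I will set k_lim and k_lim/K_A against wild type. A large drop confined to one points to its chemistry. If the traps agree, the inherited assay was adequate.
6. I will track protons at 559 nm using 10 µM phenol red in nearly unbuffered sodium sulfate under nitrogen. A slow, trap-specific rate that matches proton release and increases with pH indicates ternary-complex deprotonation.
7. Since k_lim is not simply closure, I will globally fit the fast trap's progress curves by numerical integration, assigning each enzyme species its own fluorescence factor. The implied dissociation constants should match our steady-state values, and I will discard any model needing very different closure constants between traps.

This approach rests on thin evidence and assumes that traps bind after closure. Even my best trap may be partly limiting, so I will describe both constants as model-dependent.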